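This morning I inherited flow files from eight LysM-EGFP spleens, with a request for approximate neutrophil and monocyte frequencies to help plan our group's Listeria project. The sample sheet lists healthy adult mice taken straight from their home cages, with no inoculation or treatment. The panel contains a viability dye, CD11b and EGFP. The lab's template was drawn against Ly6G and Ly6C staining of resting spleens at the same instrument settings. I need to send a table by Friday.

The usual approach is to count EGFP-high cells as neutrophils and EGFP-intermediate cells as monocytes, and its weakness is that brightness can change with activation and maturity. In established splenic Listeria infection, the two distributions can largely coincide, so a resting threshold puts cells in the wrong category.

These mice, though, were never inoculated. The numbers are for an infection project, but the tissue is resting spleen, where neutrophils are severalfold brighter than monocytes. It is also the very condition in which our template was checked against surface markers. I can use it as it stands.

I will select live, single, CD11b-positive cells, apply the high and intermediate EGFP gates, and glance at each plot for ordinary acquisition problems. For every mouse I will divide each gate's count by the number of live single cells, then give the mean and spread across the eight animals. The columns can be headed neutrophils and monocytes, with a note stating how they were gated. Friday's table needs no extra staining or pooling.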